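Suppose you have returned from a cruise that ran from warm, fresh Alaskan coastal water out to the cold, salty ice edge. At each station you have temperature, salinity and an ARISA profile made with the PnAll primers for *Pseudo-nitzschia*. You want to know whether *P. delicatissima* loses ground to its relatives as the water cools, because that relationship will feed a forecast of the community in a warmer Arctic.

Before fitting anything, ask what is in your denominator. These primers also amplify *Fragilariopsis oceanica*, at 190 bp. If it supplies a fraction f of the signal, every *Pseudo-nitzschia* share is multiplied by 1 − f. When it supplies half, every share is halved. And because it favors cold, salty water, you can get a convincing decline toward the ice with no change within the genus at all.

So calibrate your sizes against sequenced products, keeping 1 bp resolution. Sum only the confirmed targets, at 142, 147, 150, 151, 168, 178 and 180 bp. Divide the *P. delicatissima* signal, at 168 bp, by that sum, and model this ratio. Stations without targets have no defined ratio.

Report 190 bp and unidentified peaks separately as shares of total signal, since the unknowns may be other genera too. Then refit with the unknowns in the denominator, and sequence any that alter your conclusion. Remember that you are forecasting shares of amplified ITS1 copies. To claim anything about cells, you would need to check against cell counts.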